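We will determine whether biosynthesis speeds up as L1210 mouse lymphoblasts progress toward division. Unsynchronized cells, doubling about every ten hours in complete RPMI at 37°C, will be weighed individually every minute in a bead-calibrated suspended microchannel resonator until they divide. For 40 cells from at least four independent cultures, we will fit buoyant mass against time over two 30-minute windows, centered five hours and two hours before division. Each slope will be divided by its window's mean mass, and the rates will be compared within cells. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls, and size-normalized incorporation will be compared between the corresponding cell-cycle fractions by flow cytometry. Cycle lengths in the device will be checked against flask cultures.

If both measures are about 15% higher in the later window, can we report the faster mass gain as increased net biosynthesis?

Buoyant mass measures how much more a cell weighs than the medium it displaces, so water uptake contributes almost nothing. A cell that merely swells will not appear to grow faster. The sharper physical changes of mitosis should also fall outside your measurements, since the later window closes an hour and three quarters before division, comfortably before these cells would be expected to enter mitosis.

A larger cell would gain more mass per minute even at constant activity per unit mass, and three hours of growth at this doubling time adds about 23%. Dividing each slope by its window's mean mass removes that effect, while pairing within cells removes stable differences between them. Any proportional error in the bead calibration cancels in the same division.

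The resonator is also the cell's culture vessel, and repeated passage through it could alter growth. However, accumulating stress or nutrient depletion would be expected to slow the later window, which is the opposite of your result. The comparison of cycle lengths checks for such harm, and the puromycin measurements come from cells that never entered the device.

The puromycin analog terminates the chains it labels and can stress cells, but the pulse is brief and is given to separate cultures, so it cannot affect the mass traces. Cycloheximide establishes how much signal is independent of translation. Incorporation alone would not show net gain, because degradation might rise alongside synthesis, but the mass measurement already includes those losses. Conversely, mass alone could reflect stored small solutes or a shift toward denser material, yet neither would explain a matching rise in translation. Since protein makes up most of a cell's dry mass, agreement between the two is what faster biosynthesis predicts.

The two methods thus cover each other's main weaknesses, and I see no plausible artifact that would raise both by a similar amount. If the increase holds across your independent cultures, I am confident that you can report it as increased net biosynthesis per unit mass between five and two hours before division. Go ahead as designed.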